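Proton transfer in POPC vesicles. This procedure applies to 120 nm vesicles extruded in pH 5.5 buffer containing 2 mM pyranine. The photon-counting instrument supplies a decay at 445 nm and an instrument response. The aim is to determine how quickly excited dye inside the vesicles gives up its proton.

Most people first borrow the bulk rate, 9 ns⁻¹, because the lumen is wide and pyranine is hydrophilic. That can be nearly double the real value.

1. Gel-filter immediately before recording, because outside dye makes the decay look bulk-like.
2. Fit the initial decay with the instrument response, starting near 5 ns⁻¹, since membrane contact probably slows transfer.
3. Let the rate float and measure free dye alongside, because support for that starting value is thin.
4. Choose lipid-tethered dye for surface questions, because trapped dye can miss interfacial changes.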